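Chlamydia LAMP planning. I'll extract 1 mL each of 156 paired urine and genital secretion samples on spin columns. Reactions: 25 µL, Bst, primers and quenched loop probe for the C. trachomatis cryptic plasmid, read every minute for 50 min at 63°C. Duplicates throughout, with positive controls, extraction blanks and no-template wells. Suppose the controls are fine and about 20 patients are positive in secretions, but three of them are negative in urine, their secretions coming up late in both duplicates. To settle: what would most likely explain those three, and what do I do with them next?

Late amplification in both duplicates usually indicates a small but real amount of target. Secretions sample the infected epithelium directly, whereas urine collects only what washes off, which can be very little in cervical infection. A weak secretion signal alongside negative urine therefore fits, and three in twenty is an unsurprising proportion.

Cross-reaction with other genital organisms deserves consideration, since secretions are rich in them. However, another organism would have to match several primer sites and yield a product recognised by the loop probe. That is unlikely for the cryptic plasmid, and the probe also makes nonspecific late amplification much less troublesome than with a dye.

Contamination during extraction could make both duplicates positive, but clean blanks and no-template wells weigh against it, unless these samples sat beside strong positives. Urine inhibitors could also hide target, although columns remove most of them, and the late secretion signals already point to low load.

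The likeliest explanation is therefore genuine low-load infection, with the urine below the detection limit. Record the three as secretion-positive and urine-negative, pending confirmation. Re-extract the remaining secretion and test it with a validated PCR for a different target, bearing in mind that a single-copy chromosomal assay can miss loads that a plasmid assay detects. Test the urine by PCR too, and spike an aliquot of its extract with low-copy target to check inhibition. Confirmed cases count as urine false negatives and should go to the clinical team for treatment, while unresolved ones need a fresh swab.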